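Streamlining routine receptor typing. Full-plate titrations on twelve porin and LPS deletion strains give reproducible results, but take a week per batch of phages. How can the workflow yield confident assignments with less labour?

Switch to spot titrations and reserve full plates for ambiguous results. Make eight tenfold dilutions in a 96-well plate and use a multichannel to spot 3 to 5 µL onto well-dried overlays in square plates. At eight phages per plate, twelve mutants plus the parent take thirteen plates and read overnight. Repeat from independent cultures, including reference phages with known receptors.

Score efficiency of plating against the parent, counting individual plaques, since clearing at high titre can occur without infection. As starting thresholds, call a drop of 1,000-fold or more a hit and under tenfold unchanged, and send anything between to full plates. Check those cutoffs on a few phages you've already typed.

Confirm each hit by spotting on the complemented strain. Take care with deep core mutants, which also have reduced porin levels and can make a porin phage look LPS-dependent. For phages with no hit, try double mutants or sequence a few resistant colonies. If your parent is smooth, core truncations also remove O-antigen, which can expose a protein receptor and hide a core requirement. Before excluding the core for those phages, measure adsorption to the truncations against a waaL control, and spot on a side-branch mutant that keeps its O-antigen ladder (waaB in Salmonella Typhimurium).

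If you handle dozens of phages per batch, plate-reader growth curves make a faster first pass, though resistant regrowth and sickly mutants complicate scoring. If you have genomes, group phages by receptor-binding protein and do the full confirmation on one per group.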